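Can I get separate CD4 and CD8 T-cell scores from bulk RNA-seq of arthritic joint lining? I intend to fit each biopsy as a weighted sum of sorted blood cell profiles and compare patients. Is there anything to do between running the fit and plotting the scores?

Biopsy RNA pools many cells, so the fit must divide signal between similar T-cell profiles. In a few cancers, least squares makes these estimates anticorrelated, probably through extremely overexpressed genes. That warrants checking joints too.

Calculate Pearson's r between your two scores. At -0.3 or below, drop each biopsy's highest remaining signature gene from every biopsy and reference, then refit, repeating until r exceeds -0.3. This is practical, but better accuracy is unproven, and reaching your own cutoff validates nothing. Compare any pruned scores with subset staining before using them.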